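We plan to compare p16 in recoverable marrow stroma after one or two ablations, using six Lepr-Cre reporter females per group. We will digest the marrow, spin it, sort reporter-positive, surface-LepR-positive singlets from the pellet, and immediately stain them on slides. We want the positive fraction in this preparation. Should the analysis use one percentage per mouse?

A permanent label always raises the question of whether its bearer is still what you think, just as bacterial DNA in a grafted citrus stem probably includes the remains of dead bacteria. In sections of repeatedly injured marrow, adipocytes inherit the reporter and carry most of its associated p16, so pooled counts exaggerate stromal senescence.

That error requires adipocytes to be among the cells scored. Mature adipocytes float, whereas you are taking pelleted cells, selecting for current LepR protein, and staining before they can differentiate. Your claim also concerns only those cells.

So yes, use the ordinary analysis. Divide positive cells by cells scored for each mouse, treat the mice as six independent replicates per group, and report the difference in recovered stroma with its confidence interval.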